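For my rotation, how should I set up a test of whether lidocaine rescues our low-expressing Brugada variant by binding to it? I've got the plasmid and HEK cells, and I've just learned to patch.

First establish that overnight lidocaine increases current after washout, then test whether that depends on binding.

1. Transfect wild type and variant with a GFP marker, splitting each transfection between vehicle and drug. After a day, treat for 24 hours with 100 µM lidocaine, then expand to 10 to 1,000 µM, watching cell health.
2. Wash for 30 minutes in drug-free medium, since residual block hides rescue. Include a brief exposure followed by the same wash to check this.
3. Hold at −120 mV, or −140 if any construct isn't fully available, and record peak current density and availability. Compensate series resistance by about 80%, lowering external sodium if currents are large. Aim for 15 cells per group across three transfections, blinded.
4. Confirm increased surface protein by biotinylation. If nothing rescues, try mexiletine or growth at 28 to 30 °C to see whether the variant is rescuable.
5. Add Y1767A to both backgrounds, starting the cloning now, and compare acute block and rescue across doses. Add F1760A if time allows. F1760 dominates acute block, but mexiletine's overnight enhancement survives F1760A and is lost with Y1767A, so F1760A alone could mislead you. Lidocaine may differ, so run mexiletine alongside. Weakened rescue supports binding at the local anaesthetic site, provided the double mutant still responds to low temperature, since Y1767A could itself alter folding or gating. Preserved rescue doesn't exclude binding, because other contacts may be enough.

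Practise on wild type first. For a rotation, convincing rescue with a dose response is already a good result.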